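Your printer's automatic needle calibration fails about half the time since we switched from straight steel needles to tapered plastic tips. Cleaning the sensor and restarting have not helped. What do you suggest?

Most likely the sensor isn't reliably detecting the plastic. Optical sensors can miss translucent tips or trigger at varying heights on the taper, while contact sensors can flex them. Calibrate five times with a steel needle first: if that also fails, the sensor or its alignment needs service. If it passes, work through these:

1. Test for poor detection by trying an opaque tapered tip, or blackening the last few millimeters of a spare with a marker. If that cures it, switch to opaque tips, which also protect photocurable inks.
2. Check the tip's position. Tapered tips often differ in length from needles and may land at the edge of the search area. Update the tip type and length if your software allows, and seat the tip firmly in the Luer lock.
3. Look for ink at the outlet. Tapered tips ooze more readily, and a droplet can distort the reading. Calibrate with the pressure off and the tip freshly wiped.

To keep printing meanwhile, calibrate manually. Lower the tip in 0.05 mm steps until it just grips a sheet of paper, then set zero, allowing about 0.1 mm for the paper. For multiple heads, align each to the same marked cross, and repeat after every tip change.

If you need automatic calibration and opaque tips still fail, try tapered metal nozzles, which give similar flow.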